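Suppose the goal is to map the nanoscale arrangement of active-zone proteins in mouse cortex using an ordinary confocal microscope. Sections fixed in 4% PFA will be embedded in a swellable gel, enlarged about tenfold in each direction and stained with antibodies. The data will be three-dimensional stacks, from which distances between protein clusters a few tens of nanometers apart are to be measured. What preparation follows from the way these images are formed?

Soften the tissue thoroughly, exactly as an established tenfold protocol directs. The reason follows from how a distance in the image arises.

Two proteins a distance d apart are tied to a polymer network. When that network swells by a factor F, they appear at a distance D = F × d, and you recover d = D/F. A microscope that resolves about 250 nm therefore resolves about 25 nm of original tissue when F is ten.

That division is valid only if F is the same throughout the region measured. Fixed tissue is itself a crosslinked network, and it resists stretching. Where it holds, the local factor falls short, and where it tears, gaps appear. Tenfold expansion means a thousandfold increase in volume, and highly expanded samples can suffer damage even after mild softening.

Softening can be omitted in a narrower case. Lightly anchored, PFA-fixed mouse brain in a high-acrylamide, low-acrylate gel expands about twofold in water without visible cracks. Even there, results differ between labs, and a spare section must be checked. Your tissue and fixation match that case, but your expansion factor does not, and doubling would not resolve your clusters.

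The usual steps therefore apply, with all amounts and times taken from your tenfold protocol:

1. Image landmarks in a spare section, to provide an unexpanded reference.
2. Anchor the proteins, so that their positions transfer to the network.
3. Infiltrate with monomers and polymerize the gel.
4. Carry out the full softening treatment. For staining afterward, use a protocol built for that order, typically one with hot SDS denaturation.
5. Wash, apply the antibodies, and expand in water until the size is stable.
6. Reimage the landmarks and calculate F as their separation afterward divided by their separation before.
7. Inspect for tears, and validate nanoscale evenness separately, since coarse landmarks cannot establish it.

Once the spare passes, process the remaining sections with full softening.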